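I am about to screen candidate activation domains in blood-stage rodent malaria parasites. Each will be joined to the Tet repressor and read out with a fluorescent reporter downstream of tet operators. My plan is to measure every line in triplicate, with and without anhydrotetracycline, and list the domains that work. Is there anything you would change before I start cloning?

Add a construct encoding the Tet repressor (TetR) with nothing attached, and make it the reference for every candidate. In *Plasmodium berghei*, that protein can switch on an operator reporter unaided. The drug removes this expression too, so an inert domain can pass your screen in all three replicates.

Integrate each construct as a single copy, since episome numbers vary, and keep the locus, promoters and reporter constant. Verify similar TetR protein levels. Run wild type for autofluorescence, an operator-free fusion line for operator dependence, and a constitutive reporter for scale, all at one stage and under both drug conditions.

Subtract wild-type fluorescence from the untreated means, then divide each fusion's value by the TetR-only value. If that divisor is nearly zero, give the difference between the two lines. A domain belongs on your list only when it significantly beats TetR-only across independent experiments. Record drug repression separately as switch performance.

This baseline is known from just one reporter design, so let your own control tell you how large it is.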